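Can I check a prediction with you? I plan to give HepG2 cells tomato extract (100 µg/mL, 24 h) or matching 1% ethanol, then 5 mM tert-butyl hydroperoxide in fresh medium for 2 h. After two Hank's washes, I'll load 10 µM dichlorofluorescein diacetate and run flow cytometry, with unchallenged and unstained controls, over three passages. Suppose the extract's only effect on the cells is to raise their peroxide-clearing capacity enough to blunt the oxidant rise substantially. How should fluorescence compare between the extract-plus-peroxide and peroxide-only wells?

The thing I notice is that this probe depends on the cell's condition as well as its oxidants. Esterases have to remove the acetate groups, and an intact membrane has to retain the product. An injured cell can therefore look dim, so I'd ask whether 24 hours with the extract could mimic protection by damaging the cells.

For that to happen, the extract would have to compromise membranes or esterase activity in a sizeable share of the cells you analyse. You've specified that its only effect is to improve peroxide clearance, which excludes that, and 100 µg/mL of tomato extract isn't a dose that would make me doubt the premise for HepG2 cells. The 1% ethanol is shared by both groups. Flow cytometry also measures fluorescence per cell, so simply recovering fewer cells wouldn't lower the reading. I don't see extract toxicity changing this prediction.

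That leaves the oxidant burden. Both groups receive the same tert-butyl hydroperoxide challenge in fresh medium, and the washes remove the extracellular peroxide before loading. The probe then reports the oxidising activity that persists inside the cells. Those that cleared more peroxide during the challenge should have less of that activity, and so convert less probe to fluorescent dichlorofluorescein.

I'd expect the extract-plus-peroxide wells to be clearly less fluorescent than the peroxide-only wells, with their histogram shifted left towards the unchallenged controls. They will probably remain above that baseline, since you are supposing that the rise is blunted and not abolished. Compare the median fluorescence of intact single cells within each passage, using the unstained controls for background. The expected order is peroxide alone highest, extract plus peroxide intermediate, and unchallenged cells lowest.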